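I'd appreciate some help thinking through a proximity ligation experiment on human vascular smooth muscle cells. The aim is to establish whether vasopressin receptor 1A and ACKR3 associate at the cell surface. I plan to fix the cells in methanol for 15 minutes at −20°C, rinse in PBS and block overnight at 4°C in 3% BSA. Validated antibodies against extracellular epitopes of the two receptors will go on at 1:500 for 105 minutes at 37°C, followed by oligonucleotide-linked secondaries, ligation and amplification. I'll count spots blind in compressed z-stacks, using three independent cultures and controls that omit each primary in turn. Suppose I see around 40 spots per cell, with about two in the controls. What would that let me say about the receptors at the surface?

Cold methanol fixes cells by precipitating proteins, and it also extracts membrane lipids, so your cells will be permeabilised. Antibodies will reach the receptors in endosomes, the endoplasmic reticulum and the Golgi, where the "extracellular" epitopes face the lumen. That matters here because much of ACKR3 normally resides in intracellular vesicles, so internal pairs could supply a large share of your spots. Compressing the stacks removes depth information, and omitting a primary only measures probe background.

Forty spots against two would therefore support the receptors lying within roughly 40 nm of each other somewhere in the cell. It would not establish that they associate at the surface, or that they bind directly.

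To test the surface, apply both primaries to live cells at 4°C to limit internalisation, wash, then fix in paraformaldehyde and continue without detergent. Confirm that an antibody against an abundant cytoplasmic protein, applied the same way, gives no signal. Spots that persist under those conditions would support proximity at the plasma membrane.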